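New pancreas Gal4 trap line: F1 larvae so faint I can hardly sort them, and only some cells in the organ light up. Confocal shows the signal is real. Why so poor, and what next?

The likeliest cause is silencing of the UAS reporter. Repetitive UAS arrays become methylated over generations, giving just this faint, patchy expression. The trap could also be weak, or faithfully marking one pancreatic cell type.

To separate these, cross your carrier to a different, recently validated UAS reporter, and cross your current reporter to a strong, proven Gal4 driver. If the proven driver is patchy too, replace the reporter, ideally with a nonrepetitive 4xUAS or a 5xUAS line, and maintain it from the brightest fish.

If both reporters are poor with your trap, do an in situ or HCR for gal4. Faint signal throughout the organ means a weak driver, which two copies of the reporter or a brighter fluorophore may rescue. If your vector uses Gal4FF without its own ATG, the fusion protein may also be a poor activator, so test Gal4-VP16 alongside it in injected embryos before making more lines. A consistent subset of gal4-positive cells suggests real specificity, so co-stain for insulin, glucagon and an exocrine marker. If gal4 itself varies randomly between larvae, the insertion is variegating. Map it, and consider a knock-in at that gene if outcrossing doesn't help.

For now, sort anaesthetised larvae at four to five days, before feeding adds gut autofluorescence, and view them from the right side, where the pancreas lies. Anti-GFP or anti-RFP staining of a few will reveal cells you're missing. Raise even the faint ones and confirm them by Gal4 PCR, because a poor reporter can hide a good driver.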